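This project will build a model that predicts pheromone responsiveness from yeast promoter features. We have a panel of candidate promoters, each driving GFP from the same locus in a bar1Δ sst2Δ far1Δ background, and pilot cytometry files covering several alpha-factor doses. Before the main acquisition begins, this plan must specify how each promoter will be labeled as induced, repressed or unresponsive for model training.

Labels will be assigned after correcting for the general rise in reporter protein per cell that accompanies pathway activation. This boost can reach roughly three- to fourfold in sensitized strains, including those lacking FAR1, and it multiplies any promoter-specific change. Raw ratios would therefore teach the model that unregulated promoters, and even some repressed ones, are induced. Filtering for dose response or Ste12 dependence would not help, because the boost has both properties.

1. Every run will include PGK1 and TDH3 promoter fusions to the same GFP, matched for locus and background, and a reporter-free strain. All will be sampled at every dose and time.
2. We will record side scatter (SSC) as a proxy for size and morphology, and verify that the gates keep shmooing cells.
3. Fluorescence F will be the signal remaining after subtraction of the identically treated reporter-free strain. The raw fold change will be R = F(treated)/F(untreated).
4. Using linear values, we will calculate N = F/SSC. The primary outcome will be N(treated)/N(untreated).
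5. Both constitutive controls must give an outcome near one. Otherwise, scatter has not captured the boost, and that outcome will not be used for labeling.
6. As a cross-check, we will estimate the boost B from the controls' raw fold changes in each condition and calculate R/B, propagating replicate uncertainty from both terms. We will not assume a value for B, since its size in our strain is unknown.
7. Promoters clearly above or below one after correction will be provisionally labeled induced or repressed, pending mRNA confirmation. Those near one will be labeled as showing no detectable specific regulation.

Raw and corrected values will both be reported, but only corrected values will inform training. The labels will describe promoter-specific effects, since the mechanism of the boost is unresolved and relative mRNA measurements cannot exclude global transcriptional changes.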